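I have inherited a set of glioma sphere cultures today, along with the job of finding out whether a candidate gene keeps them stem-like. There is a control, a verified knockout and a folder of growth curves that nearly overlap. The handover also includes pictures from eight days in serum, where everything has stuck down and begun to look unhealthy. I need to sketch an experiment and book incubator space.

Those pictures probably stop too soon. Both genotypes should flatten, and two to three weeks of death may pass before controls make spheres again. My main readout must be floating spheres at weeks four to five, when a slight difference could have become absolute. I must resist throwing out miserable-looking flasks.

I need stocks that have never touched serum, as acquired resistance lingers for roughly ten weeks. Resistant cells may be under one in a hundred, so I will use uncoated T25s with a million dissociated cells each. They get DMEM/F-12 plus 10% FBS, with no B27 or growth factors. Sister flasks stay in stem medium, where poor knockout growth would warn me of general unfitness.

Feeding is not well established. I will exchange half the medium twice a week, put floaters back, avoid splitting and photograph weekly. A control pilot will fix the scoring day, which could be as early as day 20. For three independent runs, I will average ten random fields per flask and multiply by flask area over field area.

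RNA is due at baseline, day 3 for early effects, and week 10. That last harvest needs separate tubes for spheres and attached cells, each tested for target protein, OLIG1 and FN1. Attached controls can shut the target down, so a pooled sample could pass for a knockout.

Between weeks eight and ten, I will move each fraction into both stem medium and serum, then track survival and spheres for a month to see whether knockouts recover late or at all.

Could a resistant subclone explain regrowth? I will retest 10 to 20 cultures grown from one to three cells. Spheres in almost every control would suggest plasticity. A guide-resistant copy will test specificity, even if rescue is incomplete.

Support beyond a little H3K27M work is thin. Controls that stay sphere-free for months would mean I need another readout.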